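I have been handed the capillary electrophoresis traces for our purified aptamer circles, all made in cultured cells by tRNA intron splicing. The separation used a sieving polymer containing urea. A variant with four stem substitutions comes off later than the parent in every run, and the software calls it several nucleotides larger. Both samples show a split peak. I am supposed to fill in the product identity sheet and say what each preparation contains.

I should leave the length field blank until I have junction sequences. The software converts migration time into nucleotides using linear standards, but a small circle may keep some structure in urea. A capillary sieves by shape and size just as a slab gel does, so four substitutions could delay the peak without adding anything. Repeat injections would only reproduce that delay. The split peaks need not represent two splice products, either.

First I will write out the circle expected from each construct with the usual cuts. Then I will reverse transcribe both preparations, amplify across the junction with divergent primers, and clone the products. I want several clones from each, since a bulk read could hide a minor species. Aligning them to their own precursors will show whether exon bases were retained or intron bases lost.

Today the sheet will say "variant migrates later, both peaks split, cause unknown," with no hint of miscleavage. If the junctions agree, I will add that no boundary change was found and name conformation or modification as the main candidates, neither yet demonstrated.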